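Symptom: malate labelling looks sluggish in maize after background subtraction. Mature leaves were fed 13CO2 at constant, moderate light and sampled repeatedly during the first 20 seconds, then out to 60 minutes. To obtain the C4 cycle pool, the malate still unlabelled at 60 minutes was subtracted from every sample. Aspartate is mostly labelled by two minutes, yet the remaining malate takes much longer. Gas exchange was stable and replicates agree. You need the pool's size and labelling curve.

Likely cause: The subtraction removed inert stores but kept non-photosynthetic malate that labels over minutes. A pool defined by the plateau is an upper bound and can be around double the early estimate or more.

Remedy: Recalculate the pool against aspartate, which is almost wholly photosynthetic. Using each 0–20 second sample as a point, fit malate m0 = a + b × aspartate m0, where m0 is the unlabelled percentage. The active percentage is 100 − a.

Return to the original amounts. With total malate T, subtract T × a/100 from the unlabelled amount, leave the labelled forms m1–m4 unchanged, and recompute the percentages.

Verification: Corrected m0 should approach zero at about two minutes, and m1 should peak near 75–90%. Later negative values are expected as slower pools label, so do not read them as photosynthetic kinetics. Early agreement with aspartate proves nothing, because the fit assumes similar labelling rates.

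Caution: Maize results are inconsistent between labs, and the overstatement may sometimes be minor. Compare both estimates from your own time course for each condition.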